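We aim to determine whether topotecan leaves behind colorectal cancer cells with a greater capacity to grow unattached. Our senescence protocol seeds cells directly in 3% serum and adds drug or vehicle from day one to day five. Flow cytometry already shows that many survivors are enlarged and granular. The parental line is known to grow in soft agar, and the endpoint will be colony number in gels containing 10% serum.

Colony formation can depend on the serum supplied in the days before harvest. A competent line may yield almost nothing after five days at 3%, even when the gel contains 10%. Comparing survivors only with low-serum vehicle cells could therefore overstate a gain, while comparing them only with full-serum cells could conceal an effect. We will use both controls.

The design will cross topotecan and vehicle with 3% and 10% serum. Each pair will share its serum history from seeding, including any recovery period.

Because the suppression is documented only qualitatively in a single line, with no known threshold or duration, we will first pilot untreated cells from both precultures. Those counts will guide density and imaging. If preculture makes no difference, we will retain only the matched pair.

All arms will be harvested identically into 10% serum and counted three times. Enlarged, granular cells will stay in the sample, since they may be the better colony formers. Unless the pilot suggests otherwise, triplicate wells in a 96-well plate will each hold 5,000 viable cells in 100 µL of 0.35% low-melting agarose above 50 µL of 1% agarose, with 10% serum throughout.

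On day 16, we will calculate efficiency as colonies per viable cell plated. The effect estimate will be topotecan minus vehicle efficiency at each serum level, since ratios become erratic when controls approach zero.

Interpretation will begin with the full-serum vehicle wells and follow these rules.

- If they grow but viable low-serum controls fail, the assay works and preculture suppressed the baseline.
- If both controls fail, we will investigate viability, the gel, and the line's competence.
- If survivors exceed only the low-serum control, we will report a condition-specific increase that may reflect preserved or restored ability.
- If topotecan raises efficiency at both levels, we will report support for a broader gain.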